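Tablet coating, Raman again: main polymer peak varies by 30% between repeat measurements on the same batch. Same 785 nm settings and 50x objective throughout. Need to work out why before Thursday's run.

My best bet is focus and sampling. A 50x objective probes only a few microns of a curved, rough, uneven coating, so 30% is unsurprising.

Take ten spectra without moving, ten refocusing on that spot, and ten at different spots. Drift in the first set suggests heating or fluorescence bleaching, so halve the power and check the baseline. Scatter in the second means focus, so use autofocus and ratio the peak area to another coating band. Scatter only in the third means heterogeneity, so average more area.

For Thursday, use a 10x or 20x objective and average 20 to 30 points on each of about ten tablets, avoiding edges and embossing. If tablet averages still differ, check for real thickness variation on a cross-section.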